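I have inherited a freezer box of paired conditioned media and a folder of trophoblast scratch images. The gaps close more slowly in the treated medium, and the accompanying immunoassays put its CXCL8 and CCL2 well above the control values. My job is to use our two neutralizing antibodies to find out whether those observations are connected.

I should block only the extra chemokine. These cells apparently rely on ordinary levels to migrate, so flooding them with antibody could keep them slow and make a real cause look irrelevant.

I'll scratch monolayers in both media and try each antibody and their mixture at doubling doses, 0.125 through 2 µg/mL, beside matching isotypes. I'll keep the lowest dose that brings treated closure up to the isotype control-medium value without holding controls back. Since the evidence is slim, I'll also check whether adding graded chemokines slows my controls.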